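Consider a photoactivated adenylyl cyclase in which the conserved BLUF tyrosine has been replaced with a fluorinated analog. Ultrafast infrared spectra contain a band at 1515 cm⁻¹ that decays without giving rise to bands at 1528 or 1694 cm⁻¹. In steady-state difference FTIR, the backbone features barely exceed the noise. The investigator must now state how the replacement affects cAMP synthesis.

Such spectra arise when few excited flavins proceed beyond the anionic radical and illumination changes the average conformation little. Neither condition requires an inactive enzyme. A signaling state formed too rarely to detect after one pulse can accumulate in steady light if it lasts for seconds. Separately, molecules that adopt the active conformation in darkness contribute nothing to a difference spectrum. The FTIR therefore cannot confirm inactivity, and catalytic efficiency may even approach that of wild type.

Activity must be measured under continuous illumination. Begin by looking for a partial red shift of the visible flavin band in sustained light, a useful hint of function. Whatever the outcome, follow pyrophosphate release through coupled NADH oxidation at 340 nm across a range of ATP concentrations. Fit v = kcat[E][S]/(KM + [S]) and give kcat, KM and kcat/KM. Compare absolute dark rates with wild type to look for pre-activation, and verify the rates in quenched samples developed after illumination.

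How commonly these spectra conceal activity is unknown, so each variant needs its own assay.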